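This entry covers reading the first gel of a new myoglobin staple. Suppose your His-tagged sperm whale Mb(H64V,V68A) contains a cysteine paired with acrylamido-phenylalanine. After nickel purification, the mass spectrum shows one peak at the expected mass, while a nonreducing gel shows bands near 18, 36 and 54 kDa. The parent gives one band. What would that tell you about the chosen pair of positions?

The site may still be good. Stapled myoglobin can oligomerize when tagged and nickel-purified, although the evidence is qualitative and the route's role is unexplained.

1. Repeat the gel with reductant, because bands that vanish are disulfides and need only a redox adjustment. Persistent bands count despite the spectrum, since one peak cannot exclude dimer.
2. If they persist, express the design untagged, because myoglobin purifies easily that way.
3. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, so that it binds SP Sepharose Fast Flow. Elute with a 60-minute linear gradient to 500 mM NaCl at 1 mL/min.
4. Concentrate on a 10 kDa filter, hold overnight near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0. Compare an unincubated portion, since the hold might close staples or encourage dimers.
5. Recheck the gel, expecting mostly monomer, though about a quarter can be dimer. This staple leaves the mass unchanged, so use iodoacetamide, which adds 57 Da to unreacted cysteine.
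6. Remove remaining oligomers by gel filtration, and judge the site on the monomer's stapling, stability and activity.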